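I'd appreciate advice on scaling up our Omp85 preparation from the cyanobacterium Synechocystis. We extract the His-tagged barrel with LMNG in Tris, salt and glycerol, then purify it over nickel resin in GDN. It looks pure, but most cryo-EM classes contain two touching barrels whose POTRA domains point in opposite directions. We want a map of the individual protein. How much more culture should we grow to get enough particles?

Put 200 mM arginine into your next extraction, ahead of the detergent. Those inverted pairs probably form after solubilization and may distort the gate, so growing more cells would mostly give you more pairs.

Work cold and verify pH after adding arginine. Suspend membranes at about 10 mg/mL protein in 100 mM Tris-HCl pH 8.0, 150 mM NaCl, 10% glycerol, protease inhibitors and the arginine, then give them 1.5 hours in 2% LMNG. On the column, keep the Tris, salt and arginine, with 0.02% GDN and no EDTA. Try 20 mM imidazole for washing and 300 mM for elution. Finish with arginine-free size exclusion in 20 mM HEPES pH 8.0, 150 mM NaCl and 0.02% GDN.

Pilot this first, because both your target and nickel capture are untested adaptations. Arginine can weaken nickel binding. If protein escapes into the flow-through or washes, lower the imidazole or arginine, or change to a Strep tag.

Scale up once blue-native PAGE of the final concentrate shows mostly intact single copies beside an untreated control.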